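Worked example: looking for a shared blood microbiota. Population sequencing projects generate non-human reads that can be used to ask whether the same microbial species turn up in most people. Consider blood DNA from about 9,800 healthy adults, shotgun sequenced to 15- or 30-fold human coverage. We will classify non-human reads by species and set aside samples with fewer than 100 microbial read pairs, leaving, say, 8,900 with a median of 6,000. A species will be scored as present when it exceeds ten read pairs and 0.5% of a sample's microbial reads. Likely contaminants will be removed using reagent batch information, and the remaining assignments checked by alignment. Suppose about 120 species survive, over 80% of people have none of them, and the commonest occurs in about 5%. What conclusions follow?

These healthy adults show no shared core of blood microbes. Detectable species occur sporadically, and most people have none.

Because microbial reads are a tiny fraction of the data, we should ask whether common species were simply missed. In the median sample, 0.5% of 6,000 is 30 read pairs, comfortably above the ten-pair minimum. That minimum becomes the limiting rule only below about 2,000 pairs, so at least half the samples, some 4,450, are deep enough to score species at the intended threshold. The commonest species occurs in about 445 people. Even if every one of them belonged to the deeper half, its prevalence there would be only 10%. Missed detections in shallow samples may lower the estimates somewhat, but cannot turn a species carried by most people into one found in 5%.

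The conclusion applies to species above the stated abundance threshold. The scattered detections are consistent with occasional, transient entry from the gut, mouth or other sites, although DNA alone does not establish that the organisms were alive.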